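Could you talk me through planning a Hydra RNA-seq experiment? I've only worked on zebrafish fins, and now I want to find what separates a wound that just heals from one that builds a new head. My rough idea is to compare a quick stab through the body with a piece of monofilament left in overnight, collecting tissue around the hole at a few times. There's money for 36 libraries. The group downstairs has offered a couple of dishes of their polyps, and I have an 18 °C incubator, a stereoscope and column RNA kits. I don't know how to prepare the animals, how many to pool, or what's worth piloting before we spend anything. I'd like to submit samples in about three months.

Your comparison is sound, but first prove that those polyps make ectopic heads. Ask which strain they are and request Basel now unless they are Basel or 105. AEP, the usual transgenic background, can switch on Wnt genes after impalement without making heads, so you could end up comparing two wounds that both just heal. You also need to remove the head and foot in both groups, because existing organisers suppress new ones.

Spend six weeks expanding to about 1,000 animals in Hydra medium at 18 °C, feeding rinsed Artemia four or five times weekly and changing the medium afterwards. Use budless polyps starved for 48 hours.

Meanwhile, compare 30 stabbed animals with 30 impaled on 0.3 mm monofilament for 12 hours, scoring heads at day six. I'd want about half responding, as pooling dilutes the signal. If fewer do in Basel or 105, try recutting the oral end at filament removal in both groups. Failing that, compare head regeneration after bisection with stab healing.

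Pilot extraction too, starting with 15 to 20 narrow tissue rings per pool and aiming for at least 200 ng of intact RNA. Exclude the regenerating ends and lyse immediately, since dissection triggers wound genes.

I'd sequence both treatments at 3, 12, 24 and 36 hours after wounding, with four independent batches, plus four time-zero pools, making 36. Use stranded poly(A) libraries at about 25 million reads each.

Collect in weeks seven to ten, leaving two for extraction and repeats. Keep 20 siblings per treatment from every batch to score, so you only sequence batches that worked.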